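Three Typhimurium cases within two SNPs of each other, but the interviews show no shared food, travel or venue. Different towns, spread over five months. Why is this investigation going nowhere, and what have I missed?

You may not have missed anything. My best bet is a persistent source, such as a flock or processing plant, contaminating a widely distributed food at a low level. Three interviews will rarely identify that, because people forget meals and overlook ingredients such as eggs or spices.

Next I'd consider animal contact that questionnaires miss, including reptiles, feeder rodents, backyard poultry, raw pet food and garden birds. The other possibility is a common, slowly changing clone, such as monophasic ST34, in which two SNPs need not mean one immediate source.

The quickest way to separate these is to search EnteroBase or NCBI Pathogen Detection, and ask your national reference and veterinary laboratories for unpublished matches within about ten SNPs. A distinct branch containing food or animal isolates gives you a lead. Many equally close isolates across years and countries point to a widespread clone. Check too that all three had good coverage and a close reference, since poor data can hide differences.

Include the control strain ATCC 14028 in that comparison. A match is uncommon, but could mean contamination, laboratory exposure or unrelated infections, since its descendants also circulate in food and animals. If it matches, keep the cases provisional, check which controls each laboratory uses, ask patients about laboratory contact, and reculture the specimens.

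If the cluster holds, have one person reinterview all three with open questions, covering household pets and brands, and get permission to pull loyalty card records. Those outlast memory and let you trace different shops back to one supplier.

If that yields nothing, record the source as unknown, set an alert for new matches, and interview the next case immediately.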